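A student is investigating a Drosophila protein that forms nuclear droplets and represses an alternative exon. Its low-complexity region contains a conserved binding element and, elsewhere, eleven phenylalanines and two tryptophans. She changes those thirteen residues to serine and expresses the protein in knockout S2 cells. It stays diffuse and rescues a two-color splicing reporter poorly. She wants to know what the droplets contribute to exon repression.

The thirteen substitutions cover two residue types, and the rare tryptophans were removed along with the abundant phenylalanines.

**Question 1. Does poor rescue show that droplets are needed?**

It does not, because aromatics outside a binding element may do other work. In TDP43, the tryptophans flanking the conserved helix aid exon skipping but are unnecessary for droplets. Converting its phenylalanines alone to serine eliminates droplets at little cost to splicing.

**Question 2. What should she build next?**

She should change just the eleven phenylalanines to serine, extending the change only if droplets remain, and mutate the tryptophans separately. The fly protein may behave differently from TDP43. She should check condensation at equal nuclear concentrations and with purified full-length protein, both with and without RNA.

**Question 3. Which outcome would be informative?**

Rescue by a noncondensing variant would argue against a droplet requirement despite her first result, although it would not exclude submicroscopic clusters. She should compare per-cell ratios of skipping signal to constitutive signal at matched abundance, calibrate with wild-type and domain-deletion controls, and confirm on endogenous exons at near-native expression.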